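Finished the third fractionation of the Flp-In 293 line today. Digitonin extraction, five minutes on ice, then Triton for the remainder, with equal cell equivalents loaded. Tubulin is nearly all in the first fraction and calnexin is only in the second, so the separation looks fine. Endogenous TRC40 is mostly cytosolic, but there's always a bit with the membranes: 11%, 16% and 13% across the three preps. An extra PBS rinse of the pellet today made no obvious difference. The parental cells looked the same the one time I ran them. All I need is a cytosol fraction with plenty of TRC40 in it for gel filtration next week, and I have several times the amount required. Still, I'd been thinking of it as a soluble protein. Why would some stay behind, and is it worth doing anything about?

Nothing is wrong, and I'd go ahead with the gel filtration. A small membrane pool is what you'd expect of TRC40. It is soluble, but its job is to deliver tail-anchored proteins to the WRB/CAML receptor at the ER, so some will be docked there whenever you open the cells.

That is the likeliest explanation for your 11 to 16%, perhaps with a little incompletely released cytosol on top. The clean tubulin split and the unhelpful extra rinse argue against much carryover, and the parental result suggests it isn't peculiar to your line. I wouldn't push the digitonin harder, since you'd risk extracting ER proteins to gain material you don't need.

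For next week, these things matter more:

- Use fresh cytosol if you can, because freezing and thawing can disturb complexes. If you're using these preps, snap-freeze aliquots, keep them at -80 °C and thaw only once.
- Clear it just before loading, ideally at 100,000 g for 30 minutes, so that vesicles and aggregates don't put TRC40 in the void.
- A Superdex 200 10/300 is a good choice, run cold at about 0.4 ml/min in 25 mM HEPES pH 7.4, 150 mM potassium acetate, 2 mM magnesium acetate and 1 mM DTT. Load no more than 500 µl and collect 0.5 ml fractions.
- Keep Triton out of the sample and buffer, since it can release bound clients. Be consistent about nucleotide too, as it affects TRC40's conformation and partners.

TRC40 is a dimer, so expect it around 80 kDa, possibly with larger complexes running earlier. Save some input to blot beside the fractions, and allow for roughly tenfold dilution on the column. If the signal is faint, TCA precipitation of the fractions should recover it.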